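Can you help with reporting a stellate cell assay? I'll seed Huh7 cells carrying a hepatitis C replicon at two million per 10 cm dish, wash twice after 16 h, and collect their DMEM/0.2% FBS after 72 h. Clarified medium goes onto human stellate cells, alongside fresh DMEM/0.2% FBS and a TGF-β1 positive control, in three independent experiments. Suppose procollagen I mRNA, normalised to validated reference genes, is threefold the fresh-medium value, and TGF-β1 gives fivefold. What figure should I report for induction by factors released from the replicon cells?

I'll start with what enters the medium. Growth serum could carry over and stimulate stellate cells, but two washes should leave little compared with the 0.2% present in both arms. Over 72 hours, the replicon cells add proteins, vesicles, metabolites and some contents of dying cells. Clarification removes cells and debris, while some activity may stick to plastic, decay or remain latent. Those losses would lower the response, so I'm measuring the activity that survives collection.

The cells also take things out, which makes me wonder whether spent medium alone could raise collagen. Assuming about 10 mL of high-glucose DMEM, I roughly estimate that a few million cells would use a fifth to a third of the glucose, along with some glutamine. To explain the result, that depletion would have to triple procollagen mRNA, whereas nutrient shortage generally restrains collagen expression. Lactate might contribute, but it is itself a released product. I'd glance at the medium's pH, without expecting exhaustion to dominate.

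At the readout, validated reference genes account for cell number and RNA recovery, and the fivefold TGF-β1 response shows that the cells have room to respond. It isn't a factor to divide by.

I would report threefold induction of procollagen I mRNA by replicon-cell conditioned medium relative to fresh medium, with the spread across the three experiments and fivefold for TGF-β1 alongside. That reasonably reflects what these cells release. Attributing any of it specifically to hepatitis C would require medium from parental or cured Huh7 cells.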